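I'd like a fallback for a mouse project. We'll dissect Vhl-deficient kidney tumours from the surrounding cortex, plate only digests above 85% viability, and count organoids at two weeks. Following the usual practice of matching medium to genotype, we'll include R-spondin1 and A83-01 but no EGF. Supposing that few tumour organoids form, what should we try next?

Harsh digestion would ordinarily get the blame, but your viability threshold makes that unlikely. What remains untested is the leap from a mutation to a feeding requirement. When that leap is wrong, a medium deprives the intended cells, and may still support others carried in with them.

You might then write off these tumours as unculturable, or add everything back and grow mostly cortex.

In adult humans, renal carcinoma organoids generally need EGF despite VHL loss, while R-spondin1 and A83-01 are unnecessary for them and aid normal kidney. The cause is unknown, so treat this as a candidate for mice.

Try restoring EGF at 50 ng/mL and removing the other two. Alongside, give tumour and healthy cortex a full medium and every single-factor omission, at equal seeding densities. Scale each count to its own full-medium control, choose omissions that hurt only cortex, and confirm over several passages that the cultures remain Vhl-deficient.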